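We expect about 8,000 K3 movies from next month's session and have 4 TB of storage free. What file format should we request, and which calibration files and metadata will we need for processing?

Request LZW-compressed TIFF, without gain normalisation, at physical pixel size rather than super-resolution. At 40 to 50 frames, expect roughly 250 to 500 MB per movie, or 2 to 4 TB overall. Aligned micrographs add about 0.75 TB (half that in float16), so arrange another 2 to 4 TB for processing, plus a backup. Check the first movies' sizes and extrapolate.

You'll need that session's gain reference, its required flip or rotation, and the defect file. Dark correction is normally already applied.

Record the calibrated pixel size of the saved movies, voltage, spherical aberration, total dose, frame count and defocus range. Keep the XML or mdoc files for beam-shift grouping. Motion-correct a few movies during the session to catch a wrongly oriented gain reference.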